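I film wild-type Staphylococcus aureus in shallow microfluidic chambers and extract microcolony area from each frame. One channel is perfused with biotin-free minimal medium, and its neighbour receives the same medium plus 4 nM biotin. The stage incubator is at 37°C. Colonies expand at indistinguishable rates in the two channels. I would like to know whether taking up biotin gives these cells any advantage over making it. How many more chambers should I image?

Turn the stage down to 30°C before adding chambers. Whether supplied biotin helps a cell that can make it depends on temperature, whichever instrument measures the growth. At 37°C synthesis may not be limiting, so more imaging could just measure a negligible difference more precisely. In cooler conditions, supplemented cells may grow around one and a half times as fast. Greater demand for biotin in fatty acid synthesis, as the membrane adapts, is a possible but unproven reason.

Let the chip and medium equilibrate, load washed cells, and keep your two treatments. Expect doublings to take hours, and film for at least the lag plus the slower doubling time multiplied by the number of doublings you need. While colonies remain a single layer and grow exponentially, fit ln(area) against time. The doubling time is ln2/slope. If you have a biotin synthesis mutant, confirm that it keeps growing only in the supplemented channel.

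Not every lab sees this effect, so check it by running independent cultures at both 30°C and 37°C, and report each temperature separately.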